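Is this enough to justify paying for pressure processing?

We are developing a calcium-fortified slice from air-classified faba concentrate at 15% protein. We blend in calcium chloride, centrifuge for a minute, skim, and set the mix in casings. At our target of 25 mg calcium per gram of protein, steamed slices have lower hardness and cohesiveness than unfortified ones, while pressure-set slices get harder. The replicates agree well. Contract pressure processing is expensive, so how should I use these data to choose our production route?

Most people would rank the routes by hardness and conclude that calcium spoils the heated protein network. That could leave you paying for pressure processing to solve an air problem. Calcium can weakly gel your mix, trapping bubbles that a short spin will not remove. Steaming merges them into voids, while pressure shrinks them. This happens reproducibly, so good replicates cannot exclude it.

Do the following before signing anything.

1. Measure the raw mixes on a rheometer. If the loss modulus divided by the storage modulus, G″/G′, is below one, they may retain air.
2. Measure G′ of the finished slices at 1 rad/s, using a roughened plate and a strain that a sweep shows is linear. This is your key missing number, because voids generally affect it less than fracture.
3. Compress matching cores twice. Record hardness and cohesiveness, the second force area divided by the first.
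4. Cut and photograph every treatment.
5. Compare all three kinds of evidence. Steady G′ with larger voids and lower hardness and cohesiveness points to defects. Lower G′ and hardness without voids suggests a weaker network. Increases in both support reinforcement.
6. If voids differ, degas before adding calcium, remix gently after any centrifuging, and fold the salt in slowly. This remedy is unvalidated and coarse aggregation may also soften slices, so verify both that voids decrease and that hardness recovers.

Also measure pH, which calcium chloride lowers, and use a pH-matched control if you need calcium's own effect. Weigh any liquid expelled during setting. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), so pressure may be buying some firmness at the expense of yield.

If degassed, steamed slices meet your specification, heat remains an option. If they stay too soft with the voids gone, your case for pressure is much better.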